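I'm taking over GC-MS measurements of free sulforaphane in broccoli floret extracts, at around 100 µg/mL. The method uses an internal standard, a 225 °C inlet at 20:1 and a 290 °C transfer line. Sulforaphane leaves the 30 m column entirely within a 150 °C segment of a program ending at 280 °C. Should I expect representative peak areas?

A delicate analyte in a hot instrument makes me pause, because measurement can then convert the very thing being measured. Sulforaphane kept for minutes in a column at 170 °C or above can become 3-butenyl isothiocyanate. Its peak shrinks, and the product forms a broad hump just ahead of it, easily missed by looking only at the product's usual position.

That requires sulforaphane to be present while the column is that hot. Here it has already left at 150 °C, where breakdown is undetectable, so the final climb cannot touch it. Its other exposures are brief: this inlet and split cost under 1%, and the transfer line causes no detectable loss.

I expect representative areas and no hump. I'll keep every temperature as written, calibrate across the sample range against the internal standard, and run the extracts.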